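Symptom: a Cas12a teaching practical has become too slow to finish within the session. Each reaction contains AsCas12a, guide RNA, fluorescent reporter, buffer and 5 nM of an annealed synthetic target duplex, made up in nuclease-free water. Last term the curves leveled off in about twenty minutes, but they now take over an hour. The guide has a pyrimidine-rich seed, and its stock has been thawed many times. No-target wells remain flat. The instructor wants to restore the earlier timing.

Most people would first try fresh guide and enzyme, and that is the right move here.

Seed composition becomes a particular concern when Cas12a must search through abundant unrelated double-stranded DNA. It pauses at sites with a PAM and a matching seed, and pyrimidine-rich seeds, especially uracil-rich ones, tend to be delayed most. In that setting you would favor a purine-rich, low-GC seed. These reactions contain only the target duplex and the reporter, so there is no background DNA to search. The same guide also worked last term. Keep its design and follow the ordinary checks.

1. Confirm the incubation temperature, reader settings and pipetting volumes against last term's protocol. A cool plate or a dilution error can slow every well.
2. Prepare fresh buffer and verify its magnesium concentration, since cleavage requires magnesium.
3. Obtain fresh guide, enzyme and reporter, and handle them with RNase-free supplies. Repeated handling gives RNA many chances to degrade.
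4. Measure the target strands again and reanneal them in equal amounts, so that the duplex concentration is known.
5. Preincubate enzyme with guide for the time your protocol specifies, so that the complex forms before target is added.
6. Run an all-fresh reaction beside an all-old one. Also run fresh mixtures with one old component substituted at a time. Use triplicates and matching no-target controls.
7. Subtract the controls and compare times to half of plateau fluorescence. Any old component that slows an otherwise fresh reaction should be discarded. If the guide is implicated, a denaturing gel can reveal degradation.
8. If even the all-fresh reaction is slow, measure the actual plate temperature and try another enzyme lot.

Once the curves again level off in about twenty minutes, divide the working stocks into single-use aliquots and run one positive control before each class.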